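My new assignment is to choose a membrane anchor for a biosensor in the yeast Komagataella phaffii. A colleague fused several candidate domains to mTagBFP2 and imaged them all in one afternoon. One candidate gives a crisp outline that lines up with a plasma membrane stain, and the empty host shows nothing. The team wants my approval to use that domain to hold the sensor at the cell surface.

What I need to know is whether the domain reaches the membrane without this particular tag. In Saccharomyces cerevisiae, many mTagBFP2 fusions show up at the plasma membrane when they belong inside the cell, and they do so inconsistently from one experiment to another. This is a qualitative observation from a single laboratory, and I do not know whether it extends to our species. If it does, picking the best outline from one afternoon could mean picking an artifact.

The empty host cannot settle this, since it contains no fluorophore to misbehave. The stain would line up with the outline whichever part of the fusion put it there.

I will put GFP in place of mTagBFP2, holding the promoter, linker, tagged end and copy number constant. Then I will grow fresh cultures of both strains on at least three different days, image them together, and note each day's share of outlined cells. If the green version reliably outlines cells too, I will approve the anchor. If only the blue one does, I will record a likely tag effect and retest the other candidates with GFP.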